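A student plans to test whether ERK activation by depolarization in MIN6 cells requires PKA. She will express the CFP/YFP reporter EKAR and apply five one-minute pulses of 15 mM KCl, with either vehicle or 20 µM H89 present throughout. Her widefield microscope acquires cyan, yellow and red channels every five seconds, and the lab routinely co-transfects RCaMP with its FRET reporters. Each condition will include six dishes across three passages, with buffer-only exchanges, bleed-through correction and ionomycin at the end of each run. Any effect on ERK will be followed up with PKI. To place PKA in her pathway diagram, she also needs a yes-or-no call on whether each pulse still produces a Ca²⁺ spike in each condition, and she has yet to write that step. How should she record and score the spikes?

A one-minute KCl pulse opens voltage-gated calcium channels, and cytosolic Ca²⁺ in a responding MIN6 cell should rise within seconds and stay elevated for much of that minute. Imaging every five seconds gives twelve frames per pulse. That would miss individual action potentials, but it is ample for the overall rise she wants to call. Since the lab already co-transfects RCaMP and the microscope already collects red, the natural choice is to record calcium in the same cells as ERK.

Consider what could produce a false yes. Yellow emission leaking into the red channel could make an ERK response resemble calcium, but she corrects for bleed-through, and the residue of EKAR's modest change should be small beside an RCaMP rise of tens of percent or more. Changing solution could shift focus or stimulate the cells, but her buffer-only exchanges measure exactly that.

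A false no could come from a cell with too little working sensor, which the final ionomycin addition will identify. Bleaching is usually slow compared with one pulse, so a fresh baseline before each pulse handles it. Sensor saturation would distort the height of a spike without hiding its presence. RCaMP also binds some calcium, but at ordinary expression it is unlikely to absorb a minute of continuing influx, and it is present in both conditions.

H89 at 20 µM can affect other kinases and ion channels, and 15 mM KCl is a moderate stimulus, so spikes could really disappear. They could also merely shrink, and would RCaMP tell those outcomes apart? Early versions are half saturated near 1 µM calcium and respond cooperatively, so a rise from 50 to 150 nM might cover only a few percent of their range. Ionomycin floods the cell, and vehicle spikes may be much larger, so neither proves that a weakened spike would show. She could score a false no specifically under H89 and misplace PKA in her diagram.

She should keep RCaMP with EKAR, but make the call with a high-affinity indicator such as YC-Nano50. Since that also uses CFP and YFP, it belongs in sister dishes with RCaMP and no EKAR, given identical pulses with vehicle or H89. A pulse scores yes when the baseline-normalized yellow/cyan ratio rises reversibly, in time with KCl, beyond the buffer-only response. Before scoring no, she should confirm with ionomycin that the sensor was not already saturated at rest. If only YC-Nano50 responds, she reports that spikes persist in parallel cells and RCaMP misses them.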